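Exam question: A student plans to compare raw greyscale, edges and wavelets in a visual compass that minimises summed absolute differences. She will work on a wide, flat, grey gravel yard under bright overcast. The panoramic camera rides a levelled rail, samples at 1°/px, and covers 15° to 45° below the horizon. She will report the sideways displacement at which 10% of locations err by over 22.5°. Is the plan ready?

Model answer: Camera tilt is the obvious concern, but the levelled rail takes care of it.

The design also sets untreated input against methods that erase uniform regions, which can confuse background removal with feature extraction. For that to happen, the images must contain an expanse that contrasts strongly with the rest. Bright sky is such an expanse: it handicaps raw greyscale, probably by giving nearby silhouettes too much weight, and where it is visible an encoding must beat pixels with the sky zeroed.

This camera, however, looks entirely below the horizon. Its images hold only diffusely lit gravel, so a sky mask would select nothing. Raw greyscale is a fair baseline, and she should run the plan as written, scoring all three encodings at the same locations and offsets.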